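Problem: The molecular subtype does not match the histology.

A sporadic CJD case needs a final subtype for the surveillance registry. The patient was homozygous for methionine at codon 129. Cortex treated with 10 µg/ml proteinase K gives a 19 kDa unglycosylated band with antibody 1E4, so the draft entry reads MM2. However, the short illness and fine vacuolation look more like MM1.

Possible cause: At this enzyme dose, 1E4 can show 19 kDa for type 1 or protease-sensitive abnormal PrP, so the blot cannot support MM2. How often this happens is unknown.

Remedy: Mark the type undetermined. Repeat at 0, 5, 10, 25, 50 and 100 µg/ml, probing with both 1E4 and 3F4. Interpret only doses where controls of both types read correctly and non-CJD tissue is negative, usually 50 µg/ml or higher. Replacement by 21 kDa supports MM1, without implying a mixture. A lasting 19 kDa band with both antibodies supports MM2. A vanishing signal supports neither.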